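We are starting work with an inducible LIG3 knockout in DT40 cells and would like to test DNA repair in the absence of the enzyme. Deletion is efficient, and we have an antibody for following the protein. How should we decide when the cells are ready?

Choose the day by ligation activity, even if the western band persists. Incubate daily whole-cell extracts with cohesive-ended linear plasmid, and compare products/(products + linear substrate) against diluted control extract. This reaction mainly reports LIG3, although LIG1 and LIG4 support repair inside cells. Expect activity to collapse by days 2 to 3 and apoptosis to begin around day 4, so waiting for a blank blot forfeits your chance. Test repair in between, usually on days 3 and 3.5. Findings vary between laboratories, so verify both boundaries in your cultures.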